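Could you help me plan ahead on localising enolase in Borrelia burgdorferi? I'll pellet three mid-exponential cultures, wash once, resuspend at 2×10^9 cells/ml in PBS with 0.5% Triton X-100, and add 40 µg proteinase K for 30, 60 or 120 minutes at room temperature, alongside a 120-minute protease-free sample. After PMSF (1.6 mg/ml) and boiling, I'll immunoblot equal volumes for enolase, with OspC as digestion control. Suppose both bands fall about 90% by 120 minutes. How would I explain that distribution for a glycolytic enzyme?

Let's start with what makes proteinase K a localisation tool. It reports surface exposure only when intact membranes keep it away from everything inside. Here we have suspended the cells in 0.5% Triton X-100, roughly thirty times its critical micelle concentration.

We might expect some detergent resistance from E. coli, whose outer membrane is reinforced by lipopolysaccharide. Borrelia has no lipopolysaccharide, and its fragile outer membrane is disrupted by considerably less Triton than this. At 0.5%, we should expect to strip it and compromise the inner membrane too, exposing cytoplasmic enolase. That is ample to explain a 90% loss.

Would our controls warn us? OspC is digested whether the cells are intact or broken, so it only shows that the protease works. The protease-free sample retains its enolase signal either way, because released protein stays in the suspension we load.

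So we would have no unusual distribution to explain. The result would show that enolase is digestible in detergent-treated cells, entirely consistent with a mainly cytoplasmic enzyme. To test surface exposure, we should digest gently washed cells in detergent-free PBS with about 5 mM magnesium chloride, keeping Triton as a separate accessibility control. We should also blot periplasmic FlaB and a cytoplasmic marker, which must remain protected without detergent. We would then expect OspC to fall sharply while most enolase survives. A small surface pool could be missed by that subtraction and would need direct labelling of intact cells.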